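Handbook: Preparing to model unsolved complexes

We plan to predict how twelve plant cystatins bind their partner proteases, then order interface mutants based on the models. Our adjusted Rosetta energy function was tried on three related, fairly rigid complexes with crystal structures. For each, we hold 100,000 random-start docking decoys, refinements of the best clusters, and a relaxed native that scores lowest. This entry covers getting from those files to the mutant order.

Most people would start predicting immediately. However, random starts can miss deeper false funnels, and neither polishing clusters nor comparing half-runs excludes unvisited basins.

1. Redock the solved complexes by low-resolution replica exchange, because repeated unbinding and rebinding uncovers competitors.
2. Refine everything except the hottest level and interchain scores above +10, because coarse rankings mislead.
3. Compare interface energies with identically refined natives, so the contest is fair.
4. Proceed provisionally only if independent simulations converge and native basins remain clearly lowest, because a faulty function would misdirect your mutations.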